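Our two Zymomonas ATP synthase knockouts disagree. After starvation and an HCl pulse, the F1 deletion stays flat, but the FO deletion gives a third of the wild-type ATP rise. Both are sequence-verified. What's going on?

My first suspicion is that the flat F1 trace is misleading. A starved Zymomonas F1 deletion can be poor at making ATP by any route, while an FO deletion can stay metabolically competent and still respond to acid. Neither effect has a settled cause, though proton leakage through unpartnered FO might acidify the F1 strain and disable its enzymes.

Split each starved batch into acid, 5 mM glucose and mock pulses, using water for the mock to subtract any effect of mixing and aeration. Glucose yields ATP without the synthase, so if the F1 strain responds far below wild type, do not use its acid trace as background. If the FO strain responds normally to glucose, wild type minus FO after acid provisionally estimates the ATP requiring intact synthase, with the remainder reported as unexplained. If neither responds normally, do not quantify the synthase's share.

Also exclude leftover intact synthase. Zymomonas can carry multiple chromosome copies, and a knockout can give a perfect junction sequence while retaining the wild-type allele. A mixed culture would look the same. Run PCR with primers inside the deleted region on the culture you actually assayed, with wild-type and no-template controls. If you have whole-genome data, look for residual reads across the deletion. If the gene is present, restreak two or three times under selection, aerobically because clean knockouts need oxygen, and screen again, or rebuild the strain. Also check exactly what was removed. Losing subunit a or c should abolish coupling, whereas losing only atpI or one of the two b-type subunits might leave some activity.

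Free F1 cannot use a proton gradient, so a rise in a clean FO deletion could be substrate-level phosphorylation. The strains may not starve equally, and acidification can change the balance between ATP production and use. Free F1 could contribute indirectly: if it hydrolyzes ATP at rest and acid slows it, the pool could rise without any gradient-driven synthesis. An extra wash and longer starvation should shrink that response.

To separate these, pulse all three strains after about 30 minutes with 100 to 200 µM DCCD, with solvent alone, and after a few minutes with about 50 µM CCCP. Use DMSO stocks, since Zymomonas respires ethanol, and confirm that both inhibitors suppress the wild-type response. A rise blocked by both points to functioning synthase, while one that survives both points to metabolism.

Compare absolute ATP gains per mg protein at the same measured final pH, because a low baseline can make a trivial gain look substantial as a fold change. If the result remains ambiguous, test an independent FO isolate and try deleting F1 in that background, though this may be difficult. Any rise remaining in the double mutant is independent of the synthase.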